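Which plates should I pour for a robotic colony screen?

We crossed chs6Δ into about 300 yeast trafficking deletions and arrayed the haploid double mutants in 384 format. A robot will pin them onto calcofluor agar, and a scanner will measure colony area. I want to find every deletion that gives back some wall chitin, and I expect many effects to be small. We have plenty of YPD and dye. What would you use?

Best answer: Pour synthetic complete agar, buffered to pH 7.0, with about 50 µg/mL calcofluor. A scanner cannot measure inhibition that never happens, and partial suppressors can grow normally on YPD at that dose. Going to 100 µg/mL on YPD risks filling your hit list with mutants that are dye-sensitive without having more chitin. Synthetic medium reportedly boosts chitin production, which may explain why it helps.

Make the medium up to 900 mL per liter, sterilize and cool it, and add 100 mL sterile 0.7 M potassium phosphate, pH 7.0. Add the dye last, as it precipitates in unbuffered medium.

Pin matching dye-free plates, grow at 30°C, and scan on days two and three. Divide each strain's area with dye by its area without, and flag ratios reproducibly below that of chs6Δ.

The evidence is sparse and comes from spot tests, so pilot your pinning. Take the lowest dose that picks up chs6Δ apl6Δ, a weak positive, without inhibiting chs6Δ apl1Δ, the nonspecific control. Verify hits and near misses by measuring chitin.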